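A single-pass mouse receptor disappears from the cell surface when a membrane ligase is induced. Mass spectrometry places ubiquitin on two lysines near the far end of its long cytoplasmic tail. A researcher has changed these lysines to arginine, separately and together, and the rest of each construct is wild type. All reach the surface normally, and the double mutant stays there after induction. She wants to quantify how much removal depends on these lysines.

Surface loss arises through a chain of events: the ligase meets the receptor, ubiquitin is attached, and the marked receptor is cleared. Substitutions within the membrane can disturb this chain even when the native side chains contribute nothing. Claims about a transmembrane motif therefore need a test with the whole helix replaced.

Here the helix is untouched. The changes lie far away, at independently identified attachment sites, and arginine cannot accept ubiquitin. The ordinary reading, that the mutants have lost their acceptors, is appropriate.

To derive a score, take geometric mean staining in induced cells (P), uninduced cells (M) and receptor-negative cells (B). On a logarithmic scale, the receptor starts log M − log B above background and ends log P − log B above it. The share of that distance lost is 1 − (log P − log B)/(log M − log B).

She should compare this score across the mutants and wild type. If both single mutants remain susceptible, either lysine suffices. The double mutant supports reporting that efficient removal needs at least one.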